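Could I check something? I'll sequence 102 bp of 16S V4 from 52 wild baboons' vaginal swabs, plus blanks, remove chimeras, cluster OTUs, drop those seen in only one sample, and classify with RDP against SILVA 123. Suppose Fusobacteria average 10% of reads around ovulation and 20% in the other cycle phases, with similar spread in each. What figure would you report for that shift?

Let's ask what differs between the groups besides phase. Both use SILVA 123, whose coverage and names could affect genus or species calls from 102 bp. To create this gap, though, it would have to miss about half the Fusobacteria reads specifically around ovulation. That is unlikely for such a distinctive phylum, and a name change would affect both groups alike.

Next we look at the denominator. Extraction, amplification and 16S copy-number biases do not cancel exactly when the rest of the community changes, and total bacterial load may differ too. Unchanged Fusobacteria would fall from 20% to 10% if everything else increased 2.25-fold. That is possible, so we cannot infer cell numbers, but it leaves the comparison of read shares intact.

We would report that Fusobacteria's mean relative abundance was 10 percentage points lower around ovulation, at 10% versus 20% of reads. That is half the share seen in the other phases, a ratio of 0.5, and we would give it with a confidence interval calculated from the individual samples.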